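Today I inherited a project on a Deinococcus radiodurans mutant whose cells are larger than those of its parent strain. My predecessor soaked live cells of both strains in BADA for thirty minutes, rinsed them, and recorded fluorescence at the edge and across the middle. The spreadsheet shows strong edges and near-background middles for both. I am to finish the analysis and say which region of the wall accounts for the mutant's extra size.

A quick report would blame the outer wall and call the septa inactive, but these intensities cannot support that conclusion. Live D. radiodurans normally takes this pulse into its periphery while leaving growing septa essentially unlabeled. Some of the supposedly large cells could even be sisters with an invisible partition.

What I need is a membrane marker and a measurement of how much each region lengthens.

First, I will measure both doubling times, since the mutant may depart from the usual 130 minutes or so in rich medium. I will label exponential cultures at 30 °C with about 30 µM BADA, supplement them with 15 µM Nile Red after 15 minutes, and wash 15 minutes later.

Next comes the decisive check. Immediate images, viewed channel by channel, should show green exteriors and red-only septa. That pattern is unexplained and lightly documented, so I cannot assume it for the mutant.

If it holds, I will incubate each strain for its own doubling time and image a fresh aliquot, avoiding two-laser movies that can arrest growth. Labeled cultures must double normally, and BADA must remain where it entered the wall.

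For each strain and time, I want 40–50 symmetric, newly separated pairs without new ingrowth, drawn from independent cultures. My baseline is a single cell's fully green outer wall and its red-only septum. My endpoint is the green and red-only wall around a daughter pair, where the old septum now faces outward. The newest septum does not count.

Ellipses fitted to the membranes will supply semi-axes a and b. Integrating √(a²sin²t + b²cos²t) over the parametric angle t gives each arc, and subtracting unlabeled arcs from the perimeter gives green length.

Finally, I will compare times with Mann–Whitney tests. Both regions should expand in the parent. A larger green gain in the mutant would implicate the periphery, while a larger red-only gain would implicate septum-derived wall.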